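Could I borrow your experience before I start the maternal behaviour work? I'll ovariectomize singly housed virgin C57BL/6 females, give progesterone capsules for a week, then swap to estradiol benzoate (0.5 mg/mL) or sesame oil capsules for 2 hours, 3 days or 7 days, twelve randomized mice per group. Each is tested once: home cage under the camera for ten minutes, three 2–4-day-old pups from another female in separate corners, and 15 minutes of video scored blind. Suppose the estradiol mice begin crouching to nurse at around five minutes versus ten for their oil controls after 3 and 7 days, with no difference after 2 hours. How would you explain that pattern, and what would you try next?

I'm starting from the fact that virgin laboratory mice are fairly maternal even without ovaries, so this test measures how quickly an existing behaviour gets going. The crouch is a nursing posture, since these females aren't lactating.

Could unfamiliar pups make them anxious, with estradiol merely easing that? It would have to account for five minutes of hesitation. Unlike virgin rats, female C57BL/6 mice usually approach foster pups readily, and yours are in their home cages with time to settle. Both groups meet the same stimulus, so I'd need a large hormone-dependent reaction to a mild stressor. That seems unlikely, and first-contact latency in the videos would reveal it.

I'm more careful about the two-hour result. Those mice have just had a capsule swap, progesterone is still clearing, and estradiol benzoate needs to be released and hydrolysed. Any of these could conceal a rapid effect, so that null cannot exclude fast membrane signalling. They don't explain away the later differences, where the oil controls share the surgery and progesterone withdrawal.

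My reading is that sustained estradiol after progesterone withdrawal speeds the onset of maternal crouching, with the effect established by three days and no obvious further gain by seven. The likeliest mechanism is receptor-driven transcription and circuit change, probably involving estrogen receptor alpha in the medial preoptic area, although timing alone doesn't establish that.

Next I'd score first contact, retrieval and the interval from last retrieval to crouching, to see which part of the sequence shortens. I'd add a 24-hour group and measure circulating estradiol at the early times. Then I'd knock down receptor alpha in the medial preoptic area and repeat the three-day comparison, with estradiol and oil in both knockdown and control-vector mice. If this explanation is right, the five-minute advantage should shrink or disappear with the knockdown.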